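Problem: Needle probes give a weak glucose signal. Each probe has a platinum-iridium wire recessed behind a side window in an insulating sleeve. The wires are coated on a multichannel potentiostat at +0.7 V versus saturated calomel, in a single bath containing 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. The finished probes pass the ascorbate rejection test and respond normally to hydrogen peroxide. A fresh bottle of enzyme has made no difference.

Likely cause: Dilute monomer can form a tight film that traps little active enzyme, costing tens of times in sensitivity while ascorbate rejection stays normal. A high enzyme-to-monomer ratio does not ensure good loading.

Remedy: Raise the monomer to 300 mM instead of adding enzyme. At that concentration, 1 mg/mL enzyme should be enough. Results differ between laboratories and may depend on probe design, so coat several probes each way. Compare their glucose slopes, and keep the recipe with the lowest ratio of ascorbate current to glucose current at 1 mM each.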